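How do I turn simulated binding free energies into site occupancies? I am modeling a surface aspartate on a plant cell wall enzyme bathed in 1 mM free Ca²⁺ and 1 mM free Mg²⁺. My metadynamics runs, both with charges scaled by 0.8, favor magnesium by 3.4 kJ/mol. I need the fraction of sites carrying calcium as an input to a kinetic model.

Calibrate each ion against experimental acetate binding before calculating occupancies. Using 0.8 throughout can weaken calcium binding by around 3 kJ/mol, skewing your occupancy ratio about threefold.

Begin with 0.85 for calcium and its partner and 0.80 for the magnesium system, maintain neutrality, and adjust until acetate agrees. Rerun the enzyme, then calculate K = exp(−ΔG°/RT) for each ion. With molar concentrations, the calcium fraction is KCa[Ca]/(1 + KCa[Ca] + KMg[Mg]). Transfer from acetate to proteins is unproven, so check whether shifting either energy by 2 kJ/mol changes your conclusions.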